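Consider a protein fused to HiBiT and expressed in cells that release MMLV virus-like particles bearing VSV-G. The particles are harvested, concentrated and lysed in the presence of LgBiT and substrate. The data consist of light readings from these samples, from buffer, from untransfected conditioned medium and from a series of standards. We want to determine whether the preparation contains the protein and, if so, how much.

Start with the sources of light in a sample well. Reagents and instrument contribute a baseline, the tag contributes a specific signal, and the particles can contribute light of their own. Weak complementation of LgBiT by Gag-Pol or VSV-G peptides might explain this last term, but that is unproven.

Subtracting buffer from every reading removes the baseline. Within the linear range, the tagged sample then reads

T = S + k × Pt,

where S is specific signal, Pt is particle input and k is background per unit of particles. Buffer and untransfected medium have a particle input of zero, so they can be dark whatever the value of k. Finding k requires particles with no tag, whose reading at input Pu is U = k × Pu. Substitution gives

S = T − U × (Pt/Pu).

The procedure follows from what this equation assumes.

1. Both samples must share k, so produce untagged particles in parallel, ideally with the same cargo, and concentrate them identically. Make about three independent preparations to learn how k varies.
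2. The inputs must be known without relying on the tag, so measure them by p30 capsid ELISA.
3. The response must be linear, so read both types neat, at 1:10 and at 1:100, on one plate with buffer and standards.
4. S must exceed the uncertainty in the background. Scale each untagged reading to Pt, subtract their mean from T, and require a remainder above three of their standard deviations.
5. Convert S with the standard curve only if it passes. Otherwise, report the protein as undetected above particle background.

Both terms in T shrink together on dilution, so linearity cannot prove specificity. If T is a hundred times the background, skipping the correction costs about 1%. For scarce cargo, the background may be all of T, and even a weak positive needs independent confirmation, such as an immunoblot.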